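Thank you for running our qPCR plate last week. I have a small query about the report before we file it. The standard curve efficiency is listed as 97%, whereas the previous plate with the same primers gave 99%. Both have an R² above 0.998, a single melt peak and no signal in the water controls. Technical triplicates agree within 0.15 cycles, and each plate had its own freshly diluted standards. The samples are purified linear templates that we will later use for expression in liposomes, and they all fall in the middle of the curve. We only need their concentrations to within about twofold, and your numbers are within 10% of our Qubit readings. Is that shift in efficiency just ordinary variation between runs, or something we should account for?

That shift is ordinary variation between runs, and you don't need to account for it. Efficiencies of 97% and 99% correspond to slopes of about -3.40 and -3.35, a difference easily produced by making a fresh dilution series. Each plate was read against its own standards, so its efficiency is already built into the reported concentrations.

Agreement with the Qubit to within 10% is independent confirmation, and far better than the twofold accuracy you need. Please file the report as it stands and use those concentrations for your liposome work.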